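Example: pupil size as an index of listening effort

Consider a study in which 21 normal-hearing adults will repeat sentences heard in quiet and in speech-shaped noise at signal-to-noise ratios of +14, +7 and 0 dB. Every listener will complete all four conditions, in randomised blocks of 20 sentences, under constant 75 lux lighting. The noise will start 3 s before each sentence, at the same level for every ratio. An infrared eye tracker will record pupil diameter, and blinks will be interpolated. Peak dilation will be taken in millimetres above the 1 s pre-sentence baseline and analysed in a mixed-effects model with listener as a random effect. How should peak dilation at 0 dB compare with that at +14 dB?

Peak dilation should be larger at 0 dB than at +14 dB. At +14 dB the speech stands well above the noise and takes little effort to follow. At 0 dB, normal-hearing listeners can still repeat most of it, but they must work harder to recover masked sounds. The task remains easy enough that they are unlikely to give up.

The choice of units might seem to threaten this prediction. People differ in resting pupil size and in how far their pupils can move, so a given change in millimetres need not represent the same effort in everyone. However, each listener completes both conditions. Dividing that person's responses by their pupil range or typical baseline changes their weight in the group average, but preserves the direction of their own difference.

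For scaling to reverse the comparison, baselines would have to differ substantially and systematically between the two conditions. Here the lighting is constant, the noise preceding the sentence is at the same level, and randomised block order spreads fatigue across conditions. Anticipating a harder block may enlarge the baseline slightly, but a shift of a few per cent would barely alter the scaled response. At 75 lux the pupil also has ample room to dilate.

The prediction therefore holds. Expect greater peak dilation at 0 dB, by very roughly 0.05 to 0.1 mm, reflecting greater listening effort.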